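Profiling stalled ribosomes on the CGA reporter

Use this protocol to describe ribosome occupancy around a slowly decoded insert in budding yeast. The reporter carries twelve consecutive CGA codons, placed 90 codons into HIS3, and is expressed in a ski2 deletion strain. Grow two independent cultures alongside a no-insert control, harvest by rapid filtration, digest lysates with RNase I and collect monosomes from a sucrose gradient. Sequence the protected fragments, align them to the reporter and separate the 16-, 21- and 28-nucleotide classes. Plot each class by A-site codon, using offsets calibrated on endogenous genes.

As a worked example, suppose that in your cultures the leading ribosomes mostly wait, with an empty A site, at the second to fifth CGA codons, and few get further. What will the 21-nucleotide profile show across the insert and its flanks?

I picture myself as the leading ribosome. I cross 90 ordinary codons in perhaps fifteen seconds, then meet CGA, which yeast reads through an awkward inosine–adenosine wobble pair. After one or two of these, decoding slows drastically and I wait with an empty A site. That lets RNase I cut further into my 3′ end, leaving about 21 nucleotides instead of 28.

Am I still in that state when measured? Filtration and freezing give me little time to change. A tRNA could enter in the lysate, but poor acceptance of that tRNA is why I stalled, so I should mostly stay empty. Meanwhile, another ribosome may have run into me. If our pair resists digestion, I am lost from the monosome fraction. That lowers my peak, but erasing it would require nearly all stalled leaders to be paired and uncut, which is unlikely given lone leaders and partial separation of pairs by the nuclease.

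Could my footprint be misplaced in the 36-nucleotide repeat? My A site begins roughly 15 nucleotides from the fragment's 5′ end. At the second to fifth CGA, I therefore carry about twelve down to three nucleotides of upstream flank, which anchor the alignment. From about the sixth to the eleventh, my footprint would be pure repeat and ambiguous. That would matter if many of us got that far, but few do, and counting the pure-repeat reads separately would show their share.

I expect a strong cluster of 21-nucleotide reads with A sites at the second to fifth CGA codons, absent from the no-insert control, falling sharply across the rest of the tract and staying low downstream. The upstream flank should show mostly ordinary background. Ribosomes queued about ten codons behind me generally hold tRNA in their A sites and contribute mainly longer footprints, while those on cleaved messages appear in the 16-nucleotide class.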